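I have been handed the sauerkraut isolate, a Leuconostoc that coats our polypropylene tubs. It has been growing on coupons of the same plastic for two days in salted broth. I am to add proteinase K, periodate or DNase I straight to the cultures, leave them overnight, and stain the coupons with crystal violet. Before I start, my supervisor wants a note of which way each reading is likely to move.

I shouldn't write "down" three times. The signal depends on dye bound per unit biomass as well as on how much stays attached. Protease and periodate could both darken the coupons, possibly by loosening cells without releasing them. DNase might be the only reagent that lowers staining, since extracellular DNA can still be the scaffold at two days and the enzyme can work in salty spent broth. Evidence for this pattern is thin, so I'll test both directions against matched buffers and count attached cells on duplicate coupons before interpreting any increase.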